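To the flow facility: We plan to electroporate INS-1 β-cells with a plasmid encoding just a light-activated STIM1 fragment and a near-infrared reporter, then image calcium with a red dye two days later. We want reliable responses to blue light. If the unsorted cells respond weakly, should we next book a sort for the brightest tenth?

That sort would enrich one half of a working pair while leaving the cell to supply the other. When the cell's half is scarce, more of yours may add nothing, or even get in the way.

Your fragment needs native Orai channels, so you could be discarding your best responders. In another β-cell line, HIT-T15, bright cells respond less than dim ones, probably through an imbalance with Orai, although nearly all expressing HEK293T cells respond. For INS-1 this is only a suspicion.

Before booking, image the whole brightness range, including nonresponders. Plot (F − F0)/F0 at about 100 seconds against brightness, and do the same for resting calcium. If responses slope downward, lower expression or put Orai1 on the actuator's transcript, matching their species. Added channel makes HIT-T15 responses largely independent of expression, so check whether it restores your bright cells too.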